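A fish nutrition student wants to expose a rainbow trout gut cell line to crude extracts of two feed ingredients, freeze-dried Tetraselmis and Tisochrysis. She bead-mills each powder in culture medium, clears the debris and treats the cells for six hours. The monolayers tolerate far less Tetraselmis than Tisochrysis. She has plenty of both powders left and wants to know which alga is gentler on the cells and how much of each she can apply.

**Question 1. Can she conclude that Tetraselmis cells are more toxic?**

She cannot yet. Drying leaves growth-medium residues on algae, and milling dissolves them into the extract, where spinning and filtering cannot remove them. Washing before disruption may raise the tolerated dose anywhere from about twofold to a thousandfold. Because the gain varies between powders, no common correction works, and her difference could disappear.

**Question 2. How should she prepare the extracts and choose doses?**

She should wash both powders while the algal cells are still whole.

1. Gently suspend each at 10% w/v in isotonic culture medium.
2. Pellet at the lowest effective speed and save the supernatant. Repeat with fresh medium, giving two washes.
3. Restore the starting volume, bead-mill at 4°C and confirm breakage under the microscope.
4. Clear beads and coarse debris at 200 × g for 10 minutes, since harder spins or filtration may remove lipophilic constituents. Store aliquots at −70°C.
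5. Test washed and unwashed extracts together for the full six hours, in tenfold steps from 1% to 0.0001%, then refine near the threshold. The % w/v is 100 × starting grams of powder ÷ millilitres of homogenate ÷ dilution factor.
6. Work below each washed extract's limit, for example at half, and confirm viability.

**Question 3. How will she know what any improvement means?**

She should apply the saved washes at matching powder-equivalent doses. Toxic washes alongside a gentler extract indicate removable material, and a toxic final wash calls for another round. She should also compare protein and pigment across the fractions, because dried cells can leak and a depleted extract would look gentler too.

Salts are only the suspected cause, and algal compounds may contribute. If her interest extends to readily soluble compounds or the whole ingredient as fish eat it, she should test both fractions.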